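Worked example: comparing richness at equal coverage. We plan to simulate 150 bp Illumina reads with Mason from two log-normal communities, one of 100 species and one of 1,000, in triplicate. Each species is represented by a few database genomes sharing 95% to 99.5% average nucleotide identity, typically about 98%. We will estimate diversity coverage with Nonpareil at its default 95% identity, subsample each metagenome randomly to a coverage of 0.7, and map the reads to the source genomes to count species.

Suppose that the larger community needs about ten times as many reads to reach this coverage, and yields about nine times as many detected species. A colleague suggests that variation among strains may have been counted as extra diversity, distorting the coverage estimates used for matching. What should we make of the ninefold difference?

Nonpareil estimates coverage from how often a read finds another that overlaps it at or above the identity threshold. Strains at 98% identity differ at about three bases in 150, while a 95% threshold tolerates about seven. Overlapping reads from different strains of a species therefore usually count as redundant.

For strain variation to distort the comparison, many strains would need to lie near or below the threshold, especially in one community. Here only the most divergent pairs and strain-specific genes will lose many matches. That lowers estimated coverage a little, and in the same direction for both communities, since they have the same strain structure. Species are then counted by mapping to known genomes, so extra strains cannot become extra species.

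The ninefold difference reflects a real difference in richness and is close to the tenfold difference built into the simulation. Both samples miss some rare species at a coverage of 0.7, so an exact ten is not expected. Matching by coverage has worked as intended.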